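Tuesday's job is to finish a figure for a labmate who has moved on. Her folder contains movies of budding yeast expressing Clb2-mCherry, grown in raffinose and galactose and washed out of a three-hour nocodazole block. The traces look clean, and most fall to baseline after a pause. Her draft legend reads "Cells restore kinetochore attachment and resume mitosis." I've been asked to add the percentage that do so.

I should relabel the event "onset of Clb2 degradation (APC/C activation)" and state that attachment is unknown and slippage may predominate. Even after the drug is washed away, over half of the cells that clear Clb2 may start while Mad2 is still on kinetochores. The pause doesn't rule that out, so calling them all recovered could double the true figure or worse. To get her percentage, I'll film Mad2-GFP alongside Clb2 and count only cells whose Mad2 focus is already gone when the decline begins.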